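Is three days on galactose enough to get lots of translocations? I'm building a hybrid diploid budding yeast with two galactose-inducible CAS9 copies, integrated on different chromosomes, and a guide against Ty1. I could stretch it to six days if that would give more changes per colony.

Your guide hits a dispersed repeat, so targets remain after repair. In hybrid diploids with one CAS9 copy, days of Ty1 cutting leave rare survivors, mostly without CAS9, about as altered as briefly induced cells. Two copies might change that; otherwise, waiting just costs clones.

Split a culture into uninduced, continuously induced and pulsed portions (2 or 4 hours in liquid 2% galactose, then glucose plates). Compare colony counts and check about 20 continuous survivors for CAS9 by PCR. If survivors are rare, try pulses. If they abound, confirm cutting and extend induction only if sequencing shows added changes.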